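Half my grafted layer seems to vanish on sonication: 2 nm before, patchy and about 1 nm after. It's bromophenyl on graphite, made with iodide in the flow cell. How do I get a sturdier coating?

My best bet is that the lost half was never bonded. Iodide generates aryl radicals in solution as well as at the surface, so oligomers and other byproducts settle among the grafted groups and come off on sonication. The patchy 1 nm is probably your real coating, and you need more anchoring points.

Try three or four short grafting cycles, about 3 to 5 minutes each, flushing with the reaction solvent and then acetonitrile between them, if your cell tolerates it. This clears deposits that would otherwise block bare graphite. Use freshly cleaved graphite and fresh, cold-stored diazonium salt, degas the feeds, and have them meet as close to the sample as possible. If you see cloudiness, halve both concentrations. Flush immediately afterwards so spent mixture doesn't sit on the film.

The other real possibility is that sonication is peeling off the graphite's top layers, taking well-bonded film with them. To tell, sonicate a bare blank, and compare a sonicated grafted sample with one simply soaked in acetonitrile and then toluene, 15 minutes each. Thinning on soaking, with the Raman D/G ratio unchanged, points to loose material. Angular pits, new steps on the blank, or patches that have lost their D band point to graphite damage. In that case, use soaking as your standard wash.

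If cycling still leaves gaps, try an hour of slow, continuous flow for denser coverage, starting near one second of residence time (channel volume divided by total flow). It needs the long run because slow flow can slow growth, probably as byproduct iodine accumulates and traps the radicals.

Failing that, switch to electrografting, which makes the radicals right at the surface. Start with 1 to 5 mM diazonium in acetonitrile with 0.1 M tetrabutylammonium tetrafluoroborate, and run two to five cycles from about +0.5 to −0.6 V versus Ag/Ag+ at 50 mV/s. The reduction peak should largely disappear after the first cycle. If you don't need an atomically flat substrate, glassy carbon grafts more readily and tolerates sonication much better.

Judge each attempt by thickness and coverage after washing, aiming for no further loss on a second wash. With XPS, follow bromine, and treat residual iodine as a sign of trapped byproducts.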